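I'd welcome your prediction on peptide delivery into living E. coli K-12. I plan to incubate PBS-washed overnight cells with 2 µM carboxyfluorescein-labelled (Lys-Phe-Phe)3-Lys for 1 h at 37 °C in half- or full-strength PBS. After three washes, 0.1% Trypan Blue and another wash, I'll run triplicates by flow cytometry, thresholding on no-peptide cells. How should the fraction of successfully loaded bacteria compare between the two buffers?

The main thing you change by diluting PBS is electrostatic screening. Your peptide is cationic and first binds negatively charged lipopolysaccharide, then disturbs the outer membrane with help from its phenylalanines. Halving the salt, from roughly 160 to 80 mM ionic strength, should strengthen that binding and favour entry. At only 2 µM, with relatively impermeable stationary-phase cells, there should be room for an increase.

You also halve the osmolarity, so I considered whether the extra positives might be damaged cells. That would require a substantial share of the population to become leaky, but a drop to roughly 150 mOsm is mild for E. coli, whose wall and mechanosensitive channels handle much larger shocks. The peptide can harm membranes, but 2 µM is below the concentrations usually needed to inhibit growth. Killing is therefore unlikely to drive the difference, and colony counts with and without peptide in each buffer would confirm that.

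Surface-bound peptide is the error that wouldn't cancel, because low salt increases it and your no-peptide threshold accounts only for autofluorescence. However, three washes and Trypan Blue address this directly. Washing out the quencher could restore some surface signal, but enough would have to survive all those steps to push cells over the threshold. I'd expect that to affect the exact percentages more than their order. Use full-strength PBS for all washes and acquisition so that stripping and quenching are matched, and read one aliquot with Trypan Blue still present.

I expect a clearly higher fraction of loaded bacteria in half-strength PBS, with most remaining viable, although the size of the gain needs measuring. Here, loaded means that the label is protected from washing and quenching, which can include the periplasm as well as the cytoplasm.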